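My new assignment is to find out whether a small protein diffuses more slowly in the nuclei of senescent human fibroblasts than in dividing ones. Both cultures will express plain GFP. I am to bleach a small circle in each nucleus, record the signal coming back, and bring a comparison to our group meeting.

A recovery curve sums all the fluorescent molecules, so a few percent of stragglers, if there are any, can drag down a single fitted coefficient without the rest slowing. The answer is known to depend on the model for EYFP in feline kidney nuclei. For fibroblasts I need to look for myself, particularly as labs report conflicting results on stragglers.

Most of my effort should go into simulating the true bleach timing inside each culture's nuclear outlines. The stock equation neglects movement during the pulse, and senescent nuclei tend to be larger.

I'll start with one component and look for early or late residuals that return in independent experiments. Purified GFP in glycerol solution must fit properly, or else I fix my setup or model. Only a repeated, nucleus-specific error justifies trying two components, from 96% at 50 µm²/s and 4% at 1 µm²/s. Obstruction by chromatin could give that shape too, so I won't call it binding.

If the addition clears the error, I'll present fast coefficient and slow fraction side by side. If one component fits, I'll present that.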